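Anyone reconstituting vesicle budding would assume that the standard acetate buffer merely keeps proteins comfortable. Yet I read that acetate occupies the coat protein's cargo-binding pocket, possibly competing with cargo and drugs alike. The recommended substitute is chloride.

Acetate also slows enzymatic iron-sulfur cluster building during mass spectrometry, perhaps by holding iron or blocking a substrate site. Extra enzyme brings obscuring adducts, whereas switching to formate eases the inhibition. Both cases point towards replacing the bulk ingredient.

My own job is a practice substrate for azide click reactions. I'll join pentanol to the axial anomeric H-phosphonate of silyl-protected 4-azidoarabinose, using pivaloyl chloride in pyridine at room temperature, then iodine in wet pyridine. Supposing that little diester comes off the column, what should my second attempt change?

I too have one ingredient in overwhelming supply, where even slight reactivity counts. Pyridine is my acetate, except that it does lasting damage: it can substitute for the activated phosphorus group, diverting much of the sugar into an N-glycosyl pyridinium salt. I might diagnose weak activation, but extra activator wouldn't restore that sugar.

My replacement will be 2,6-lutidine, whose crowded nitrogen attacks carbon poorly, and I may as well start with it. I'll use five equivalents of pentanol and 4.5 of pivaloyl chloride, watching by ³¹P NMR for about 22 hours. Either stage could cause displacement, so my iodine goes into 50:1 lutidine/water. I'll count about 40% as a normal yield.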